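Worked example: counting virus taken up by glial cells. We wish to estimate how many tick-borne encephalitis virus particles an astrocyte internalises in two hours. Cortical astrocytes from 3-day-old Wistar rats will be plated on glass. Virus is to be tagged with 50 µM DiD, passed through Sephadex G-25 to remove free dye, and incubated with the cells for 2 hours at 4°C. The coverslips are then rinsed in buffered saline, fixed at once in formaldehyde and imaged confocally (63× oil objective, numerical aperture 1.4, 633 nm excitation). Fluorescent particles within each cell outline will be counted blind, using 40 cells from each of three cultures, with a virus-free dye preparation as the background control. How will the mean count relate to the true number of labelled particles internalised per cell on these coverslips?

I first need to ask what the cells can do during those two hours. Tick-borne encephalitis virus enters by endocytosis, which is essentially arrested at 4°C. Attachment still occurs, so labelled virus will accumulate on the plasma membrane. A saline rinse removes unbound particles but leaves attached ones, and immediate fixation gives them no warm interval in which to enter.

Could confocal imaging exclude these surface particles? At this wavelength and aperture, I estimate an axial resolution of roughly 0.6 µm. The virion is about 50 nm across, and much of a cultured astrocyte is only around a micrometre thick or less. A particle on top will therefore often look just like one inside, and both fall within the cell outline.

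I also wonder about DiD aggregates, which could pass through G-25 with the virus. The virus-free preparation should give a reasonable measure of those, but subtracting it does nothing about real virions bound outside the cell.

So I expect the mean count to greatly overestimate the true number internalised, which will be close to zero on these coverslips. It will mainly measure attachment. To measure uptake, I would incubate for two hours at 37°C, or bind in the cold, wash and then warm for synchronised entry. I would then identify remaining surface particles with an anti-envelope antibody in a second colour, without permeabilisation, and count only DiD spots lacking that stain, keeping the 4°C coverslips as the binding-only control.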